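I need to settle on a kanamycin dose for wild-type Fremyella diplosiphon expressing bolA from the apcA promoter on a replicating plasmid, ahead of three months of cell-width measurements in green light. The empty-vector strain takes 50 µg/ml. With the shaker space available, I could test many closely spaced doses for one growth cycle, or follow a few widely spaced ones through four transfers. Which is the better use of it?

Fine spacing helps only if tolerance stays put, and I'm selecting for a plasmid whose product can hurt its host. Over generations, antibiotic pressure probably drives copy number upward, taking the protein with it, so the damage may arrive late. With BolA as that protein, a single cycle could give me a precise dose that kills the strain midway through my measurements. In a low-BolA host, early growth overshoots the lasting limit about fourfold.

I'll take the four transfers, and reach well below a tenth of the vector's dose, since this strain's ceiling is around 3.5 µg/ml. Twofold steps from 50 to about 1.5 will bracket that. At each transfer I'll pellet a sample and treat blue or pink supernatant as lysis, with plasmid-free cells alongside to show which doses select. I'll keep a dose that preserves growth, plasmid and elevated BolA throughout, expecting about 3 µg/ml.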